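On ice, the small macrophages from a mouse's abdomen stain dimly for the fat transporter CD36. At body temperature, they take up more fatty acid than their brighter neighbors, possibly because hidden transporter moves to the surface. What you see of a molecule in flux can be a poor guide to the work being done.

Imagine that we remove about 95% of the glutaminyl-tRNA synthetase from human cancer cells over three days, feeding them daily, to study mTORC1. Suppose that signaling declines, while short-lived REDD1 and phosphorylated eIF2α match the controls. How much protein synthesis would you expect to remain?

I'm inviting you to guess a rate from abundances, and the same abundance can accompany fast or slow turnover. Our two bands occupy the place of the CD36 stain, and translation that of fat uptake. If you said "nearly all of it", you may be far too high, and you would dismiss translation prematurely.

The answer can be as little as a quarter to a third. You couldn't deduce that from macrophages, and why these markers fail remains unknown. Nor does the figure transfer between targets, since comparable depletion of leucyl-tRNA synthetase can leave synthesis intact.

Normal blots, then, cannot rule out a severe defect. For every target, measure acid-precipitable label after two hours with [³⁵S]methionine/cysteine on day three. If there is a shortfall, recreate its depth and its three-day duration with cycloheximide, then independently with lactimidomycin, and see whether signaling declines too.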